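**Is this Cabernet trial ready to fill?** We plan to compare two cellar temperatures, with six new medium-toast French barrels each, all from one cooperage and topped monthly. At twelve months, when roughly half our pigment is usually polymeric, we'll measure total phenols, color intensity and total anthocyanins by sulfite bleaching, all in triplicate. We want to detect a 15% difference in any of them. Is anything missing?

**Best answer:** You have given three measures the same sample size, although one of them is calculated by subtraction. Whenever most of a number is subtracted away, modest changes in the inputs become large changes in the answer. Take 80 from 100 and you have 20, but raise the 100 by 5% and your answer rises by 25%.

Your anthocyanin figure is color in acid minus scaled sulfite-resistant color, and in half-polymerized wine little is left over. Probably for this reason, matched year-old barrels can show a coefficient of variation (CV) of 30–50% in that figure, about ten times the CV of phenols or color intensity. A real 15% effect would usually go undetected, and you might decide that temperature leaves anthocyanins alone.

The anthocyanin part therefore isn't ready. For 80% power at 5% significance, each treatment needs 2 × (2.8 × CV/15)² barrels, or about 96 at a CV of 37%. Neither triplicates nor a single cooperage will rescue six.

Before ordering more oak or dropping the measure, take separate samples from barrels of similar year-old wine, and run your assay alongside HPLC or the pH-differential method. Those can give 3–10% in other wines, for reasons not yet established. Put your largest pilot CV among the chosen measures into the formula, round up, and add two barrels per treatment, since it runs low for small counts.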